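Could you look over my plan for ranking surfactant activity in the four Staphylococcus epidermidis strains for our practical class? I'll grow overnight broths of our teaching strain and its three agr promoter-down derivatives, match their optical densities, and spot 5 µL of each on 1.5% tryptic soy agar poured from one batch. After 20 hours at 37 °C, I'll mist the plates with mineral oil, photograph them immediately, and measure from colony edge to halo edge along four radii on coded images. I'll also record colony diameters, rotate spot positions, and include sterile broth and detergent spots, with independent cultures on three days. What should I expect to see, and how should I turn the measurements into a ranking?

Surfactant activity in S. epidermidis comes mainly from phenol-soluble modulins, whose production depends strongly on agr. I would expect the parent to show the widest zone of altered oil droplets, with narrower or absent halos around the derivatives. I am reasonably confident of that direction, provided the parent has a working agr system, but less sure of the order among derivatives. Because agr reinforces its own expression, different promoter defects could all leave output below detection, and a tie would be a legitimate result.

Growth differences could masquerade as surfactant differences, but you match inocula, measure from the colony edge and record diameters, so a poorly growing strain should be apparent. Colony spreading could overrun a halo on soft agar, but is unlikely at 1.5%. Medium components and surface moisture can change droplet shape, which your single agar batch, rotated positions and broth spots address. The detergent spot distinguishes failed misting from a real absence of halos, while immediate photography and coded images limit drift and biased edge calls. Halo width also reflects how readily the peptides move across agar, so it ranks surface activity without giving fold differences in production, which suits your purpose.

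Go ahead as planned. Average the four widths for each colony, then average any replicate colonies to give one value per strain per day, scoring an absent halo as zero when the detergent control worked. Plot the three daily values and their mean for each strain, with colony diameters alongside, remembering that your sample size is three. Rank by mean width, and call strains tied when their order flips between days or their gap is comparable to the daily scatter. Even a parent clearly above three tied derivatives would give your class a good demonstration of quorum control.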